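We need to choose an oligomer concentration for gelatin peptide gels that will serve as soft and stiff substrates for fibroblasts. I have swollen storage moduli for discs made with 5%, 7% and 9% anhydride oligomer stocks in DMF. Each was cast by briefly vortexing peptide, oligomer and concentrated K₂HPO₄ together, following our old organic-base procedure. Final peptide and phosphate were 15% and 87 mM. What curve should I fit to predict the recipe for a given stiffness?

Recast the series before fitting anything. Phosphate at stock strength causes temporary precipitation in the peptide, and your oligomer was free to react before the mixture became uniform. Your moduli are therefore probably too low and partly reflect mixing, which no choice of curve can repair.

For each disc, blend 160 µL of 37.5% (w/v) peptide with 40 µL of 0.87 M K₂HPO₄. Give it a minimum of 30 s of thorough mixing, and proceed only when it is fully transparent. Add 200 µL of the relevant oligomer stock last, note the time, vortex for 5 s and transfer to the mould at once. Saving the phosphate for last would still leave solid dissolving during cross-linking.

Phosphate gels take around three times longer to set, so choose the curing period from a time sweep. This order has not been established across formulations, so check washed discs against organic-base controls for modulus, water content and salt-corrected dry mass.

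Then plot swollen modulus against oligomer concentration, interpolate within your range, and verify each chosen recipe with a fresh batch.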